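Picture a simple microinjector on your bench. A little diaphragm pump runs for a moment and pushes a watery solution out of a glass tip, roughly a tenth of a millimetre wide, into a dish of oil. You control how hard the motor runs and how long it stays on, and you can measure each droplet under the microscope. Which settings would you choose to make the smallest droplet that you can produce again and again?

Notice that the two controls are linked: lower pressure needs longer pulses to eject stably. Turning it down therefore roughly doubles your smallest repeatable droplet. Full pressure for 10 ms or less gives about 25 nL.

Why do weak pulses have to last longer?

That is unsettled. Brief, weak pushes may fail to overcome surface tension, or the motor may start erratically at low drive.

You can choose without knowing. Start at maximum, find the shortest stable pulse, and size replicates using V = πd³/6. Repeat at lower pressure with your own needle and liquid, and keep maximum if its stable drop is smaller.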